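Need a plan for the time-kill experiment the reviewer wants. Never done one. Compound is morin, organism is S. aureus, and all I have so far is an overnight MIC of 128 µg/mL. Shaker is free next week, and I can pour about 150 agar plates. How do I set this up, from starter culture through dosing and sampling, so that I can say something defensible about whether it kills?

Run five flasks on three separate days: a solvent control, morin at 128, 256 and 512 µg/mL, and a bactericidal comparator such as ciprofloxacin at four times its MIC. Use fresh morin in DMSO, matching all flasks at 1 to 2%. Check beforehand that 512 stays dissolved, and drop it if not.

Dilute an overnight culture 1:100 in your MIC broth, grow for about two hours, adjust to 0.5 McFarland, and add 100 µL per 10 mL of warm, dosed broth in 50 mL flasks. This gives roughly 10⁶ CFU/mL. Shake at 37 °C and 180 rpm, covered in foil. Each run needs about 10 mg of morin.

Sample at 0, 2, 4, 8 and 24 hours. Dilute tenfold in saline, as far as 10⁻⁷ for dense cultures, and spot 10 µL of each dilution on one well-dried plate per sample. That uses 75 plates. Use the rest to spread 100 µL where you expect few survivors, detecting down to 10 CFU/mL. Check for carryover by plating a known small inoculum with and without the top dose, and wash the cells if recovery falls.

Plot mean log CFU/mL with standard deviations and the detection limit. A fall of at least three logs from the starting count by 24 hours is bactericidal, while a smaller fall or steady count is bacteriostatic. Report any regrowth, which may reflect morin degrading. Judge each dose separately and keep the 128 flask, because some flavonols inhibit S. aureus less well at two to four times the MIC. This varies between labs and may not apply to morin, so check whether any such reversal repeats across your three runs.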